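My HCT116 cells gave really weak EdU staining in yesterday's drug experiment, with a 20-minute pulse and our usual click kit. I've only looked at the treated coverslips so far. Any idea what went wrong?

Possibly nothing, since your drug may simply have slowed replication. Image the vehicle coverslips at the same settings first. Roughly 30 to 45% of nuclei should be bright.

If they are, the effect is probably real. Many dim nuclei suggest slower DNA synthesis, while a few bright ones suggest fewer cells in S phase. Next time, add a lower dose and a 60-minute pulse, with matched controls.

If the controls are weak too, suspect oxidised ascorbate (the buffer additive). Make it fresh, add it last and use the cocktail within 15 minutes. You can usually wash and re-click the same coverslips if they aren't hard-mounted.

If that fails, the labelling is the likely problem, so repeat with fresh 10 µM EdU in warm medium on subconfluent cells.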